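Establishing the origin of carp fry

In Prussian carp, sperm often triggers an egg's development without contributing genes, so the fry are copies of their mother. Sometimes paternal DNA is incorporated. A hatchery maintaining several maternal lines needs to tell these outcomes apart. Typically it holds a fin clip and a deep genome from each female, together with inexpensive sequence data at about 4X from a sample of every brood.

An unexpected allele counts as evidence of a father only when such alleles exceed what the mother's own DNA produces under the same treatment. That background can differ sharply among genotypes of equal ploidy, sequenced to equal depth with one kit. A threshold taken from another line can therefore reject an entire clonal brood. The effect is sparsely documented, and its frequency in fish has to be established by direct checks.

Prepare one to three independent libraries from each female and sequence them like the fry, including known clonal and sexual controls. Computationally reducing her deep data is no substitute, as it leaves out library variation.

Retain confident biallelic SNPs with at least 10–12 reads, one per kilobase. Calculate agreement separately at her homozygous and heterozygous sites, using at least 50 of each. Inspect replicates female by female before pooling, and fit fifth-percentile cutoffs separately for any low group, allowing for true clones scoring slightly below replicates.

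Fry passing both cutoffs are probable clones, while homozygous failure suggests paternal DNA. Expect about one clone in twenty to fail each cutoff by design.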